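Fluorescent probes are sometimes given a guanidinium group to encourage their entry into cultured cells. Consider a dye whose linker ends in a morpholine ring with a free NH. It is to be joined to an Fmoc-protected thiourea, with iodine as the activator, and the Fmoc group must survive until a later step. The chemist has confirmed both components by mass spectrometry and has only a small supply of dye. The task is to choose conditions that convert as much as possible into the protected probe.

Use N-ethylmorpholine as the base, in large excess. The customary base, 2,2,6,6-tetramethylpiperidine, suits couplings of primary amines, but its bulk is insufficient protection when the partner is secondary. It intercepts the carbodiimide formed from the thiourea, and the resulting adducts dominate the side products. A smaller charge still competes. A mild tertiary amine avoids this because it forms no stable guanidine, and extra N-ethylmorpholine increases the yield without cleaving Fmoc.

A reasonable first attempt combines the amine (1.1 equivalents), iodine (1.2), N-ethylmorpholine (10–20) and thiourea (1.0), in that order, in dry dichloromethane at room temperature. Once the thiourea is spent, the mixture is evaporated, extracted with ethyl acetate, washed with thiosulfate and purified. The probe should weigh 33.99 Da less than its two components together.

The precedent comes from morpholino nucleosides, so a dye requires a pilot. Small reactions at about 5, 10 and 20 equivalents of base show where the yield levels off and whether the fluorophore tolerates iodine.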